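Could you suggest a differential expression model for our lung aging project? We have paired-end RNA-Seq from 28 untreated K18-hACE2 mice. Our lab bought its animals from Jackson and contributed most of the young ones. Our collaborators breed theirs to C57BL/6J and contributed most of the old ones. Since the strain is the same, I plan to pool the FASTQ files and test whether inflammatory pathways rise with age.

Establish each animal's Nnt genotype before fitting anything. C57BL/6J has a deletion in this redox gene, but K18-hACE2 also has SJL/J ancestry. Purchased mice may all have an intact allele, while a backcrossed colony may have lost it in only some animals. Your age contrast could therefore include a genetic contrast.

Gene totals won't reveal this, because the deleted allele is transcribed. Count read pairs with exact 31-base matches to retained exon 2 and to exon 9, checking that the latter lies within the deletion. Clear support for both identifies a carrier. Ample exon 2 without exon 9 indicates homozygous deletion, provided that the exon 2 count, multiplied by half the exon 9 to exon 2 ratio in comparable carriers, comfortably exceeds five. Resolve weak calls and zygosity by PCR.

Next, tabulate genotype against lab and age. If it varies independently, fit expression against lab, genotype and age. If it coincides with either, report that their effects cannot be separated. Evidence that Nnt itself alters inflammation in this line is thin, so compare genotypes within a lab and age group where possible.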